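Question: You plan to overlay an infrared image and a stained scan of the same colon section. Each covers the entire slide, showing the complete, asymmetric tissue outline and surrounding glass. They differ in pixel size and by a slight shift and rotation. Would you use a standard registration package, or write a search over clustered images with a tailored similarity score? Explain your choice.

Model answer: Optimizing a score is risky when candidates differ in a side quantity that also feeds it. In ecology, disagreement between land cover maps can make badly classified sites look like mixed habitat. The glass here suggests a similar danger, since mutual information treats tissue lying consistently on background as agreement. A small map roaming a large scan can thus abandon its true position for a window richer in glass.

These images, however, both cover the entire slide. There is no small window to relocate, and the complete outline gives a strong shared signal. Standard tools suffice under these conditions. I would use the package, match pixel sizes, fit the shift and rotation, and view the overlay as usual.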